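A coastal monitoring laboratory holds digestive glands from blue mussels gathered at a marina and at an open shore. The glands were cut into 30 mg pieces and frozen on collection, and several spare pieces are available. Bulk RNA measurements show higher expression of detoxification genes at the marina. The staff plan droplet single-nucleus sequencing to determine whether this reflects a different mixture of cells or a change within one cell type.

The preparation can be worked out backward from the data. A barcode represents one cell only if its RNA reached the droplet inside one nucleus. A ruptured nucleus loses its profile and adds background RNA to the others. The task is thus to open cells while leaving nuclei whole.

Standard buffers open cells with about 0.03% Tween-20 during five to ten minutes of mincing. However, freezing also breaks membranes. In frozen shrimp hepatopancreas, thawing in buffer liberates the nuclei, and detergent can then degrade them beyond use. Enzyme inhibitors are no remedy, because detergent acts directly on membrane lipids. Mussel gland is also delicate digestive tissue, so a detergent-free condition belongs in the pilot. Support is qualitative and comes from shrimp, which is why the spares should go first.

1. Make a stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂ to stabilize exposed nuclei.
2. For mincing, mix 2 mL of stock with 20 µL of 2% BSA and 1.86 mL of nuclease-free water. For washing, use half-strength stock with RNase inhibitor at 40 U/mL.
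3. Transfer a piece from dry ice to 1 mL of mincing solution on ice, so that release happens in buffer.
4. Disperse it with spring scissors for 60 seconds, a P1000 for 30 seconds and a P200 for 30 seconds. Continue immediately, with no lysis period.
5. Remove channel-blocking debris with a 40 µm strainer followed by a 20 µm strainer.
6. Recover stragglers by rinsing the well and both meshes with 1 mL of mincing solution, then add 3 mL of wash.
7. Collect at 500 g for five minutes at 4°C. Resuspend at 20 µL of wash per milligram, here 600 µL.

Both destruction and incomplete release lower the count, so inspect a stained sample. Smooth, free nuclei with little debris are ready. Torn ones need milder handling, and swollen ones warrant comparing full-strength with half-strength salts. Consider more disruption or some detergent only when nuclei remain enclosed in cells or fragments.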